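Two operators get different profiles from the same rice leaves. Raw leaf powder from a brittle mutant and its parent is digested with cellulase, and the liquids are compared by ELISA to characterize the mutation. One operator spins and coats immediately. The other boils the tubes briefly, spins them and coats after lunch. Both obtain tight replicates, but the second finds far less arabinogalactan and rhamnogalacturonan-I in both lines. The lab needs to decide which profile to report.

Likely cause: Boiling has depleted the second operator's samples. Even a few minutes of heat can strip much of these signals from the liquid of un-pretreated tissue, probably as protein-bound glycans precipitate. Tight replicates offer no reassurance, because every boiled tube is affected, including the controls.

Confirmation: Have one person incubate replicate portions of each line without enzyme, heat half before clarification, and coat everything at one dilution. This check matters because the effect is sparsely documented and may vary with tissue and buffer. Rule out heating for any antibody group that differs beyond replicate variation.

Remedy: Do not rescale the boiled readings, since no correction factor exists. Make fresh digests and give them five minutes on ice, followed by 15 minutes at 4,000 × g and 4 °C. After low-binding 0.2 µm filtration, snap-freeze single-use aliquots and store at −80 °C until coating.

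Follow-up: The cellulase is still active. Spike clarified control liquid with soluble substrate and coat it with and without enzyme. If the signal drops with enzyme, measure that substrate in a heated aliquot, while reporting pectins and arabinogalactans from unheated liquid.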